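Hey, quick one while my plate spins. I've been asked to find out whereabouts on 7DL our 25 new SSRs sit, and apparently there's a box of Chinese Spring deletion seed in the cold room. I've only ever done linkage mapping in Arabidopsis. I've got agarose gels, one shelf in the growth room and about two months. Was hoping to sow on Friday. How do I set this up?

Friday's fine. You just score each SSR as present or absent in seedling DNA, with no crosses or polymorphism needed, so allow about a month.

- Pick every 7DL deletion line, noting fraction lengths and any other deletions. Add normal Chinese Spring, nullisomic-tetrasomic N7DT7A or N7DT7B, and ditelosomic 7DS if available.
- Put five grains each on damp paper at 4°C over the weekend, grow at 20°C, and extract individual plants at two weeks, since some stocks segregate.
- Test primers on the controls first, using 3% agarose. Score only bands that vanish without 7D, and use polyacrylamide if 7A or 7B products overlap.
- Run the panel, repeating blanks with an internal control amplicon.

Each marker lies between the breakpoints of the longest remaining arm that lacks it and the shortest that retains it, provided all longer arms retain it too. Repeatable exceptions can mean misordered fraction lengths or a hidden distal fragment, so reorder the lines or place that marker without the odd line.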